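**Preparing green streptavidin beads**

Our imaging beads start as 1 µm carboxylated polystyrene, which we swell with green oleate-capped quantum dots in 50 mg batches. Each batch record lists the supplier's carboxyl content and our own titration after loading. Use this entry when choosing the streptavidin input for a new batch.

Scaling from either recorded value is customary, but overestimates capacity. Dots settle at the surface and can remove about two-thirds of usable sites while titration climbs.

1. Assay weighed loaded and unloaded samples, because losses vary.
2. Attach saturating N-APPA with EDC/sulfo-NHS, since this reporter shares our coupling chemistry.
3. Wash, then apply 4 mM TCEP for 45 minutes, so only bound reporter contributes.
4. Remove the beads, which scatter light, and quantify released 2-thiopyridone at 343 nm (ε = 8,000 M⁻¹cm⁻¹).
5. Optimize streptavidin separately, because reporter released per milligram is only a ceiling.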